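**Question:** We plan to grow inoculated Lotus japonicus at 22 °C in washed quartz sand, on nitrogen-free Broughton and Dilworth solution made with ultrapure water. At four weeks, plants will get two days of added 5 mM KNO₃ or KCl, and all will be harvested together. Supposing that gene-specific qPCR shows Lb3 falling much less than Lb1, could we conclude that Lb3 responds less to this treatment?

**Best answer:** Most people would ask about Lb1 declining as nodules mature, but your groups will be the same age.

A small response also raises the question of whether the control has already met the stimulus, which would conceal part of the effect. The human ion channel TRPM2, for example, stays inactivated in a nominally calcium-free wash, probably because traces of calcium remain.

In Lotus, this happens when controls receive the customary 0.5 mM nitrate. That allows nodulation, yet within two days lowers leghemoglobin transcripts by about a third to three-fifths, depending on the gene, and so distorts comparisons like yours. But it requires a nitrate source, and your medium, water and sand provide none.

So yes, given consistent replicates and stable reference genes, you could conclude that Lb3 transcripts respond less. Run it as planned, and report each gene's fold change against your KCl plants.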